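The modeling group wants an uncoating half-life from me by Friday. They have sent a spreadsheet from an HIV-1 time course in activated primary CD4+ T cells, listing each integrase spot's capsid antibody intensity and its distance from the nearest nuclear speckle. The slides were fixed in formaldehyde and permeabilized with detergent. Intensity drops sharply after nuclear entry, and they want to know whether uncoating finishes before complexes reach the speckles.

These numbers reflect both how much capsid protein is present and how much the antibody can reach. CPSF6 covers capsids in the nucleus, so my fitted half-life might simply describe their being covered. I can't separate the two from this spreadsheet.

I'll request new samples. Each time point needs a live pulse of 15 µM PF74 for 2 hours to remove CPSF6, then formaldehyde, then 10 minutes of ice-cold methanol. Borrowing a HeLa protocol with just one treatment would leave the bias, because primary CD4+ and SupT1 cells need the pair. We'll verify this with each, both and neither, and do so afresh if the model extends to macrophages.

That pulse also blurs my time axis, another reason to find the shortest effective one. I need matched DMSO spot counts too, given conflicting accounts of nuclear spots disappearing.

Speckle distances must come from PF74-free cells, since the drug can shift complexes. So must integrity and DNA exposure, since it can open capsids. Even properly unmasked intensity won't give an uncoating rate, as capsids can share a spot. I'll tell the modelers that their question needs higher-resolution imaging.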